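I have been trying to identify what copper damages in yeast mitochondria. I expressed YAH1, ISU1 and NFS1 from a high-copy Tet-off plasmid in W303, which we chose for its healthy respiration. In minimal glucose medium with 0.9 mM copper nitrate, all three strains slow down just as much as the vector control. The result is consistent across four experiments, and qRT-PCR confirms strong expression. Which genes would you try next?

Growth curves reveal protection only when the extra protein relieves a bottleneck, and W303 may have mitochondrial capacity to spare. Retest the same plasmids against empty vector in Hap1-defective BY4741, with copper adjusted to slow growth without stopping it. Ferredoxin can protect that host even though protection disappears in W303 or after HAP1 is restored. Leave antioxidant genes intact, because deleting them can erase or reverse the benefit. If you must keep W303, test weakened YAH1 alleles at a barely inhibitory dose. Evidence for this host effect is thin, so include HAP1-complemented BY4741 as your own check.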